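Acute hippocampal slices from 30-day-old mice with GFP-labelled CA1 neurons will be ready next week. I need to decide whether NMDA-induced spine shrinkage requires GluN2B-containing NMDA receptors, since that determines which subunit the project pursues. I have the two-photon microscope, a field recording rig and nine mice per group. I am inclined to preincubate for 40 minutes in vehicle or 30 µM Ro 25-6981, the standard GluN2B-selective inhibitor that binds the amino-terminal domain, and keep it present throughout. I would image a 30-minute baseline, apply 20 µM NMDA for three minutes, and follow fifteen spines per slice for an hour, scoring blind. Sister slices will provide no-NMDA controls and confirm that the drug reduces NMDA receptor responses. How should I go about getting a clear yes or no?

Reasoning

At 30 µM, Ro 25-6981 is thousands of times above its half-blocking concentration at pure GluN2B receptors. It inhibits GluN2A receptors half-maximally at roughly 50 µM, so simple occupancy predicts about a third blocked if the slice equilibrates. Lost shrinkage could then reflect either subunit. Dropping to about 1 µM would restore selectivity, although receptors containing both subunits, common in CA1 at this age, would be only partly inhibited.

How the drug acts matters more. It binds the amino-terminal domain and reduces channel opening, but leaves the agonist site available and actually increases agonist affinity. NMDA receptors can drive spine shrinkage through an agonist-induced conformational signal without passing ions. Our NMDA could therefore still bind GluN2B and shrink spines while the sister slices show convincingly reduced responses, because field recordings report only current. We would risk abandoning the very subunit responsible, and no dose adjustment fixes that.

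Bath NMDA can also injure dendrites, and repeated imaging can bleach GFP, both of which could distort spine measurements. However, three minutes at 20 µM is a mild exposure, and the baseline and no-NMDA slices will reveal imaging drift. Neither calls for a change.

So persistent shrinkage under Ro could mean that GluN2B is dispensable, that mixed receptors still pass enough current, or that GluN2B signals without current. We cannot be sure which would apply here, but we can be confident that nine mice per group would not separate them. Asking whether the subunit is required means removing it.

For a clear answer, we should accept a delay and delete GluN2B postnatally in sparse, labelled CA1 neurons, then run the same blind imaging against control-vector neurons, with mice as replicates. We should verify subunit loss, and use next week's slices to confirm that the glutamate-site antagonist D-AP5 abolishes shrinkage. Shrinkage lost after deletion would be our yes, and shrinkage preserved at control size our no. Until then, GluN2B stays in the project.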